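Transferring medium from tumour cells to blood vessel cells is meant to reveal whether a secreted factor matters. Yet silencing the factor can leave the response to undiluted medium unchanged, probably because the remainder, with other signals, still gives maximal stimulation.

Insect survival tests can likewise miss a mildly weakened bacterium. At a dose that kills every animal, it matches its parent, probably because it still overwhelms the host. Both readouts have reached a ceiling.

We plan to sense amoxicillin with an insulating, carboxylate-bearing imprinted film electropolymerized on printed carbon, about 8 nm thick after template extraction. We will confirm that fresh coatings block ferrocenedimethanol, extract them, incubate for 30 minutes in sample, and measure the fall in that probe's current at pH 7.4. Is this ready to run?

This plan also looks for a partial loss using an easily maximised signal. While capacity is in surplus, losing some changes little.

| Case | Partial loss | Ceiling |
|---|---|---|
| Medium | Less factor | Full response |
| Insects | Weaker bacterium | All die |
| Film | Less electrode access | Nearly bare current |

A film that binds well could therefore be discarded. Dilution won't help here, because it shrinks the currents before and after binding together.

Thin poly(indole-3-acetic acid) films block ferrocenedimethanol and hexaammineruthenium before extraction, yet barely hinder them afterwards, so both miss rebinding. Ferricyanide stays hindered and reports it. Suspect the same of this film, and compare probes first, starting with 10 mM ferricyanide in pH 7.4 phosphate. Record peaks on bare, coated, extracted and rebound electrodes, alongside non-imprinted controls. Keep the probe whose current after extraction stays clearly below bare, and whose fractional drop on rebinding most exceeds the control's.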